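Dear colleague,

Leaving one ingredient out of a reaction is meant to reveal what it does. Omit the protein that delivers ubiquitin, a small tag, to truncated HUWE1 enzyme, and tagging stops. However, a version incapable of delivery can still support tagging, for unknown reasons. Removing something tests its presence, whereas disabling it tests its function. Keep that in mind for your project.

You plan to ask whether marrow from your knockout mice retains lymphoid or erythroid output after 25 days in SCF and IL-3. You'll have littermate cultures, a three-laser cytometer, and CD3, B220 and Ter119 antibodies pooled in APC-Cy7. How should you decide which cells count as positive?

The tempting choice is a fluorescence-minus-one tube, but that is the omitted ingredient again. Your antibodies stand where the delivery protein stood, with recognition as their function. Mere sticking would invent lineage output, and unequal sticking would invent a knockout phenotype.

Expect sticking here, because these cultures fill with mast cells, which bind antibodies nonspecifically and appear as a broad, dim population. Your disabled reagent is an isotype control. For each genotype, keep the rest of the panel and replace each lineage antibody with one matched for isotype, fluorochrome and concentration. Unlike the enzyme artifact, this one has a known suppressor, so add heparin with the Fc block throughout. Put the boundary above the dim isotype population, and confirm that true positives in fresh marrow still clear it.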